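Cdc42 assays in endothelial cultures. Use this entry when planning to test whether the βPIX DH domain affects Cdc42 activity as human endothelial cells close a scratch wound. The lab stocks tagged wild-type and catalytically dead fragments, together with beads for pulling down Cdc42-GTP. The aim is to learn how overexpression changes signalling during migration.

1. Transfect a tag-only group alongside both fragments. The dead one is a risky baseline because it raises active Cdc42 in PC12 cells, probably by freeing exchange factors from inhibitory myosin II.
2. Harvest together and compare active over total Cdc42. Labs' results differ, and the rise isn't established in endothelium, so check here.
3. Immunoprecipitate endogenous βPIX through an epitope outside DH. Less myosin IIB per βPIX than with the tag shows reduced association.
4. Accept the dead fragment as a negative control only after showing that it leaves your readout unchanged.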